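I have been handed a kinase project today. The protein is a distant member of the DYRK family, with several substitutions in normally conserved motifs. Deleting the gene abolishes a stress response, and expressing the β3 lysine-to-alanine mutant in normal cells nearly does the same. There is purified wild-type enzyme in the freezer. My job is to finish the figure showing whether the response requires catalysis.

My first impulse is to label that mutant inactive, but nobody has measured it. With motifs this divergent, I should allow for anything from background to half of wild type or more. I have little basis for saying which is likelier.

Doesn't the dominant effect settle it? No, because interference can also depend on abundance and partner binding. A half-active protein can block a response, while a dead one may do nothing.

So I need alternatives. I'll mutate the catalytic aspartate, change the activation-loop tyrosine to phenylalanine, and replace the atypical loop residues with both alanine and consensus residues. These will go into one replicated assay with wild type, the lysine mutant and a mock purification, using equal enzyme and linear conditions. I'll subtract the mock from every signal and divide by the corrected wild-type value.

My control will be a well-behaved protein near background, whether or not it is dominant negative. I'll then ask whether it rescues the deletion, and show activity, protein level, transgene RNA and total transcript beside each phenotype.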